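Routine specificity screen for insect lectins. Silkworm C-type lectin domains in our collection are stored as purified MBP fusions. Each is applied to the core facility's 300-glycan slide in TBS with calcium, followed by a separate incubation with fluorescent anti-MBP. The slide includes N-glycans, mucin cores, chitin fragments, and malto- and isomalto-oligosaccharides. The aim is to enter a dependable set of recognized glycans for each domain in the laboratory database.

1. Supplement TBS, calcium and 0.1% BSA with **10 mM maltotriose**, and let the fusion stand in it for 15 minutes before loading. This keeps MBP off the α-glucan spots. Maltose binds the tag about sixfold less tightly and, even at a seemingly saturating 10 mM, can leave false hits on maltotriose and longer chains.
2. Keep 10 mM maltotriose in the antibody solution so that competition continues. The antibody must recognize ligand-bound MBP.
3. Use **1 mM maltotriose throughout washing** to limit reattachment. Perform two washes with 0.01% Tween-20 and one without, and spin dry after the final round.
4. Process equimolar free tag both blocked and unblocked. Its maltodextrin signals should disappear on blocking. The recipe is unverified for TBS and sequential detection, and the wash dose is uncertain, so inspect the longest chains. If they persist, load less protein or enrich the washes with maltotriose.
5. Enter only hits present in all replicates and absent with blocked tag. Mark α-glucan binding as undetermined, since the competitor may silence the lectin too.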